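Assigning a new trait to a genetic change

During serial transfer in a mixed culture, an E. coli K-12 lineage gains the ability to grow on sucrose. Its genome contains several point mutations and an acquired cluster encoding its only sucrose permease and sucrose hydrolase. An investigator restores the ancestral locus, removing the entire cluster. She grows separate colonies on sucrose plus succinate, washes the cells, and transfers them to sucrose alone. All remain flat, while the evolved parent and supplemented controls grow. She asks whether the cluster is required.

A preculture containing the test substrate can mislead when a reverted strain is one common mutation away from regaining the trait. Such mutants multiply before the assay begins, so those strains should be precultured on a different substrate. Here, however, the edit removed whole genes for both uptake and cleavage, which a simple mutation cannot readily replace. The preculture therefore has essentially nothing to enrich, and sucrose plus succinate is a suitable medium. The investigator should read the curves in the ordinary way and conclude that this strain needs the cluster to grow on sucrose.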